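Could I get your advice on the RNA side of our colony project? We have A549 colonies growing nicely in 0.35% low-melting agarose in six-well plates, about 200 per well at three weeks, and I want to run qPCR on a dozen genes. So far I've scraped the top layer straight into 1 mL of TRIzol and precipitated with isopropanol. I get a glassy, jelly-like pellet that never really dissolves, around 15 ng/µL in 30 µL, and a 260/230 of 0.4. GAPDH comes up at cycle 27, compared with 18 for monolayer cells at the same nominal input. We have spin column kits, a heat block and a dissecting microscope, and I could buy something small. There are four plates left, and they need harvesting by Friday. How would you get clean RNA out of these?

Agarose is co-precipitating with your RNA and probably inhibiting the reactions, so remove it before lysis and switch to columns.

Pick 100 to 200 colonies per sample under the dissecting microscope with a P20 into ice-cold PBS. Spin at 300 g for five minutes, remove any gel and wash twice. Homogenize in 350 µL of kit lysis buffer, spin out debris, and purify with on-column DNase and an extra ethanol-buffer wash. Elute in 30 µL.

Try one well today, running cDNA neat and at 1:10. A shift near 3.3 cycles means inhibition is gone, even if 260/230 remains low.

If picking is too slow, disperse the top layer in PBS and rinse colonies on a 40 µm strainer. Should gel persist, use a plant RNA kit designed for polysaccharides. Freeze remaining washed colonies in lysis buffer at −80°C by Friday.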